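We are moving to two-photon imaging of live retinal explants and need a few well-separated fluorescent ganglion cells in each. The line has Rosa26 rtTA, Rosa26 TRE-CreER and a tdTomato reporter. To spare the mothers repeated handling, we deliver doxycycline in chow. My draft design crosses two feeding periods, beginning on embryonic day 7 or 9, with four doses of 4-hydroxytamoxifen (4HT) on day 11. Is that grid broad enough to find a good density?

Start the chow on embryonic day 3 (E3), and vary only the 4HT. Both of your feeding periods begin after about E5, by which time an unused Tet promoter at this locus has largely stopped being inducible, probably because it is epigenetically silenced. All eight conditions could come out dark. Neither a better microscope nor more 4HT makes up for absent CreER.

Date each pregnancy by its plug and introduce chow containing 1.75 mg/g doxycycline between E2 and E4. Continuing through E12 is a sensible first attempt. Give a single intraperitoneal 4HT dose at E11, beginning low, because reporters can differ a thousandfold in sensitivity.

Reserve some litters for chow without 4HT. If these fluoresce, reduce the doxycycline or move the start toward E4. Give others chow from conception plus 4HT to confirm that the system works, although such early exposure weakens control of timing.

The window rests on coarse scoring with few reporters, so count cells in your own explants. Choose the dose that most often yields 1–50 separable cells per retina, and allow for about a third being empty.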